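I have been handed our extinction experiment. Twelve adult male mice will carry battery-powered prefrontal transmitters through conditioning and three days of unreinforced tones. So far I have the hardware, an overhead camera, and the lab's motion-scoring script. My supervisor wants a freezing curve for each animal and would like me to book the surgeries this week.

Before booking, I need to know whether these animals will be scorable. Even a grown male may lean his transmitter on the floor or wall, nose down or head tilted. He could then be afraid or resting. My instinct is to score by hand, but I would be looking at the same ambiguous picture as the script. Keeping those bouts could hide extinction, and dropping them loses real freezing.

I will weigh everything, cement and battery included, and choose the lightest, lowest, most centered build. Then I will film a few habituated, unconditioned mice for a whole session with and without it, adding a side camera to compare walking, stillness, and propping. The evidence is only qualitative, so I cannot look up a safe weight or count on habituation.

If propping appears, or stillness rises beyond daily variation, I will lighten or counterbalance the load and film again. If that fails, the curves will come from separate, device-free mice on the same protocol, and I will align the recordings to tones.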